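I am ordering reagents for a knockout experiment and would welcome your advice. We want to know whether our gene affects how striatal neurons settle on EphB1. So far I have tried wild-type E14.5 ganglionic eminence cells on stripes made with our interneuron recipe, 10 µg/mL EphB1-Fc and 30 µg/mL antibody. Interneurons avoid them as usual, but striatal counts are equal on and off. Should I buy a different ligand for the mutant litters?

Stay with EphB1-Fc for now. Your recipe suits repulsion, and striatal neurons can sense that much protein yet keep moving. Before using any mutants, split a wild-type preparation between your existing coating and 50 µg/mL clustered with 80 µg/mL antibody, including matched Fc controls for both. Count each cell type on its own. The fivefold dose should bring out striatal accumulation while preserving interneuron avoidance, although the threshold is uncertain and may shift between lots. If it does, and the controls stay even, use that coating for the knockout comparison.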